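Pooled stem cell screens are meant to identify genes that trigger differentiation. The most effective genes alter their cells within a day, but those cells are subsequently outgrown by unchanged neighbours. Harvesting several days later therefore discards some of the best evidence.

Oxygen experiments on blood cultures can mislead further. Low oxygen initially reduces interferon production by natural killer cells, yet after a week the comparison reverses, probably because dividing control cells lose output. In each case the system goes on changing, and the final state misrepresents the first response.

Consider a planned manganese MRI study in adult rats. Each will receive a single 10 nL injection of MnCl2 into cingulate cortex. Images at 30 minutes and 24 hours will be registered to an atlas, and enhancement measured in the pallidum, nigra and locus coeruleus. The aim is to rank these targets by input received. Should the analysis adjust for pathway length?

Any adjustment would rest on one late view of a changing distribution. Early targets, like the potent genes, may be underrepresented by then, and their order may reverse, as with the blood cultures. The resemblance is one of timing, since cell division is not involved. A weak brainstem signal could be wrongly attributed to sparse input or unfinished transport.

Length will not reliably correct this. In mice, the locus coeruleus enhances within six hours and subsequently fades, probably through depletion of the source, whereas the nearer pallidum and nigra gain until 24 hours, possibly through relays. The larger rat brain needs its own pilot. Add scans at 2.5, 6 and 8 hours, select early and late times from the curves, and report regional enhancement separately at each.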